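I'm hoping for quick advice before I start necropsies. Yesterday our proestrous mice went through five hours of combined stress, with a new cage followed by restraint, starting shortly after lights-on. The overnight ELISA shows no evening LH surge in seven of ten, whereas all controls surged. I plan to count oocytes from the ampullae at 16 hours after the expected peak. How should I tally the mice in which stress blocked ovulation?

A quick ampullary tally could label mice as blocked when they actually ovulated ahead of schedule. Such animals can have flat evening LH, with oocytes already carried toward the uterus by morning.

Take out both oviducts undamaged. If an ampulla gives you nothing, use fine needles to open all the remaining coils, and record each oocyte's position along with the total. List mice with lower oocytes separately as apparently early, since position only suggests timing. Score ovulation as undetected only after clearing both tubes completely, and note that it could still have occurred later.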